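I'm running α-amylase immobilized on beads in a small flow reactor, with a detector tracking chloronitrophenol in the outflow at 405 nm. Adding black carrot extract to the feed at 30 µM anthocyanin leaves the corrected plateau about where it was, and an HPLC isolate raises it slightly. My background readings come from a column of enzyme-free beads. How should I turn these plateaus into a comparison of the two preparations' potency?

Ordinarily you would compare background-subtracted plateaus, but black carrot preparations, isolates included, can overstate product release enough to mask inhibition. Enzyme-free beads cannot fix that.

Before ranking, inject soluble amylase once into a calorimeter containing substrate at concentration S0, with 0, 30 or 100 µM anthocyanin. Follow power P to completion, integrate for total heat Qtot, and calculate v = S0 × P/Qtot. Read matching soluble reactions optically at 30 µM. If inhibition appears there only calorimetrically, use that ranking.

Results differ among laboratories, so let this pairing check your own material.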